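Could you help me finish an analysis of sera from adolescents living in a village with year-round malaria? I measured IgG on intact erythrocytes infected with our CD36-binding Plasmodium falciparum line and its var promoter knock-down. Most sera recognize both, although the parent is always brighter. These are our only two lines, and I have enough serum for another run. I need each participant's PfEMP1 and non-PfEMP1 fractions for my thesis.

Knock-down staining arises from antibodies to other antigens plus, apparently, antibodies to PfEMP1 that escapes silencing. The latter may supply half the signal, so use your next run to remove it.

Give knock-down cells 15 minutes at 37 °C with 10 µg/mL trypsin, then add inhibitor and wash. Avoid 1 mg/mL, which also cleaves RIFINs. Stain alongside mock-treated parent and subtract backgrounds, obtaining T and P respectively. Your non-PfEMP1 fraction is T/P, and your PfEMP1 fraction is 1 − T/P. The evidence is indirect, so include undigested knock-down cells to see whether binding actually falls.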